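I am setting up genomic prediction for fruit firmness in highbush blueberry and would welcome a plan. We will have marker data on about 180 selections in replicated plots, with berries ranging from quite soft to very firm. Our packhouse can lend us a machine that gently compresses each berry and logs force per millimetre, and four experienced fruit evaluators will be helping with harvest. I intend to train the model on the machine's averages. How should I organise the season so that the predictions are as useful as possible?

Use this season to find out which measurement deserves to train the model. In strawberry families of widely varying firmness, trained people's scores uncover genetic associations that a non-destructive compression tester misses, although the two measurements correlate. That has not been established for blueberry, but it shows that an objective reading can be the weaker genetic trait. You need both kinds of data from the same fruit.

1. Bring your four evaluators onto common nine-point scales, one for fragile to strong skin and another for soft to firm flesh. These come from strawberry, so confirm that they can apply them to blueberries.
2. Sample ripe fruit from every replicate and assess it that day. Three berries per plant in five replicate plantings works for strawberry, but don't assume those numbers are sufficient for your crop.
3. Send the berries through the machine first, keeping track of their identity, and then have them scored. Log the evaluator and date.
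4. Analyse each trait with a mixed model, checking date, evaluator and block by likelihood ratio. Extract adjusted means for the selections and weight them by replication.
5. Work out each trait's broad-sense heritability, H² = Vg/(Vg + Ve/r). Here Vg is the variance among genotypes, Ve is the residual variance and r is the number of replicates.
6. Estimate predictive ability over 100 random 80:20 training and test splits, correlating the genomic predictions with the withheld selections' means.

The last two steps matter most. Neither clear machine differences among selections nor agreement with your evaluators can stand in for them.

Poor figures for both methods should send you back to your replication and the spread of firmness. If the machine does at least as well as the evaluators on both criteria, train on its readings as you intended. If it falls short, train on the skin and flesh scores.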